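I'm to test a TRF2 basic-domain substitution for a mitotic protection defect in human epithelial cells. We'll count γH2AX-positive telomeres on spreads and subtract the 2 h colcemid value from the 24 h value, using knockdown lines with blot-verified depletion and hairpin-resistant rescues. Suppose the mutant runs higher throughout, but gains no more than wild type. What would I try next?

Leftover endogenous protein would be most people's guess, but depletion is verified.

I'm subtracting a baseline collected after the treatment has begun. Anything that speeds the response moves part of it into that baseline, so a faster effect looks like a smaller one.

My baseline relies on telomeres withstanding about four hours of arrest. One TRF2 substitution can apparently cut that interval in fibroblasts, and I should suspect the same in epithelium. I could be subtracting away the very defect I want, and blaming interphase.

So next I'll score untreated interphase nuclei, 45 per line in three biological replicates, checking that knockdown raises their foci and wild type suppresses them. I'll take mutant minus wild type separately for nuclei, 2 h spreads and 24 h spreads. If nuclei show an excess, the early foci may be partly inherited. If they don't, but 2 h spreads do, mitotic deprotection is probably accelerated, and my subtraction catches only its later part.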